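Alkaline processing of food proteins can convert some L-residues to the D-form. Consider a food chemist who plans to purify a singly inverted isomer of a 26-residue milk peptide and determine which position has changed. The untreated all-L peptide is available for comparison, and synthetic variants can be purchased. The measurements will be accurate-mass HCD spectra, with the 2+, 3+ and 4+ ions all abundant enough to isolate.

The first task is to find a precursor charge that responds to inversion. Isomers of this kind give identical fragment masses, so a precursor may confirm the whole sequence and still say nothing about the site. The drug liraglutide illustrates this. Its 3+ ion yields a complete fragment set without locating central D-residues, whereas its 4+ ion locates them through increased doubly charged y ions nearby. The cause of the difference is unknown, and it cannot be assumed that the milk peptide will respond at 4+, or at all.

The chemist should therefore buy a variant with one known central D-residue and run it beside the all-L peptide at 2+, 3+ and 4+. Each charge needs its own collision energy scan, because lower charges usually require more energy. Separate runs of the all-L peptide show how much intensities vary without any inversion.

For each comparison, acquire 20 spectra per sample. Assign b and y ions within 10 ppm, treating different charges of a fragment as separate entries. Express every intensity as a fraction of the total for matched fragments. Subtract the reference fractions, apply a t-test, and plot the differences by sequence position.

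A useful condition produces a significant difference near the known site that is absent between the all-L runs. Tune the energy for this contrast, which may not peak where the signal does.

Next, measure the processed isomer under that condition. Here y(n) arises from cleavage after residue 26 − n, so a gain in y12 would nominate residues 14 and 13. This rule derives from a few liraglutide sites, and synthetic epimers of the candidates are needed to confirm it. Residual all-L peptide weakens a marker, and some positions may give none, so a featureless plot cannot rule out inversion.

The chemist should proceed with HCD if some charge and energy distinguish the purchased epimer, and otherwise turn to a different technique.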